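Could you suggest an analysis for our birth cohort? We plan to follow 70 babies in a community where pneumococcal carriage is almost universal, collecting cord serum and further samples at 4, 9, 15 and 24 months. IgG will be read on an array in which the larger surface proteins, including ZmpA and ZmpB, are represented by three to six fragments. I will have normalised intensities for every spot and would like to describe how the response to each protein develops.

Start by plotting normalised log signal against age for every fragment, before making any protein scores. In children like yours, binding to ZmpB's conserved N-terminal region stays high while the response to its other fragments matures. The maximum hides that maturation, and even the mean can look nearly flat. You won't catch it by checking whether the winning fragment changes. Expect ZmpB to be the exception, as its paralogues show ordinary age trends.

To prioritise the plots, compute Pearson correlations across the five visits for each fragment pair within each baby, then average by protein. Begin with bright proteins that correlate no better than those near background. This is a rough guide with no validated threshold.

Either the maximum or the mean will serve where fragments move in parallel, and a lone responding fragment should be reported by itself. For ZmpB, and anything else showing a steady top line above changing ones, present the dominant region and the remaining fragments separately. That keeps both the strongest response and the developing one in your results.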